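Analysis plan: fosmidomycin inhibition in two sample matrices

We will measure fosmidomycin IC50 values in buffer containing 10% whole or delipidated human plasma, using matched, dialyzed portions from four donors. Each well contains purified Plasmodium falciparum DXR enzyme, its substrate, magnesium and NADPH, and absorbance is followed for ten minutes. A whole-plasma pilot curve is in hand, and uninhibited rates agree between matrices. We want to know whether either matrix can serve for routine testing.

Both matrices will receive the same dilution series, centered on the pilot IC50.

A lower range would be needed for delipidated plasma if the endpoint were parasite growth. Living parasites salvage enough lipid from 10% plasma, probably geranylgeraniol, to partly bypass fosmidomycin, and limited evidence puts the fall in IC50 after delipidation at roughly threefold. In culture, even delipidated plasma and lipid-rich albumin leave some salvage possible. Our wells, however, contain purified enzyme. They have no cells to take up prenols and use them for prenylation, and the signal reports the inhibited reaction directly. The standard analysis therefore applies.

We will calculate initial rates, subtract the matching no-enzyme blanks, and express each rate relative to the drug-free control in the same matrix. Four-parameter logistic fits will provide the IC50 values. For each donor, we will divide the whole-plasma value by the delipidated value, then report the geometric mean ratio and its confidence interval. We will accept the matrices as interchangeable if that interval lies within the laboratory's existing assay tolerance.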